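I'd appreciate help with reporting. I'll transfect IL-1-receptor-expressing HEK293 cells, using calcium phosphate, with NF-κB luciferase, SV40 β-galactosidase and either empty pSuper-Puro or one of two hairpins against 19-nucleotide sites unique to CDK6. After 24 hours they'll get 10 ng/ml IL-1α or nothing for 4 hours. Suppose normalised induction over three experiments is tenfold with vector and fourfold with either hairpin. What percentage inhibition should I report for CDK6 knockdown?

Your ratio assumes that the normaliser behaves alike in all groups. The SV40 enhancer contains NF-κB sites, so IL-1 could raise β-galactosidase more with vector than with the hairpins. However, four hours of stimulation adds to a stable enzyme pool accumulated since transfection, so the distortion should be modest and would tend to understate inhibition. Any constant effect of a hairpin on SV40 cancels between its stimulated and unstimulated wells.

Basal luciferase doesn't cancel in the same way. A 2.5-fold higher baseline with the hairpins could produce your result without lowering stimulated activity. That is unlikely with both, and your existing readings will show it.

The hairpins also introduce RNA that empty vector lacks, which could silence something else, such as CDK4. But both sites are unique to CDK6, and two different sequences are unlikely to share an off-target effect of the same size.

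I'd report that either CDK6 hairpin reduced IL-1α induction from tenfold to fourfold, which is about 67% inhibition of the response above baseline, calculated as (10 − 4)/(10 − 1). The fold induction itself falls by 60%, so state your definition, and show the basal and stimulated values for each hairpin.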